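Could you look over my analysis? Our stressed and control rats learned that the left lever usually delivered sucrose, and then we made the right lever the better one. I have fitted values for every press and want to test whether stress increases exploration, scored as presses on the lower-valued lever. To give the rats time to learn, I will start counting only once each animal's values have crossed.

Habit can persist for dozens of trials after fitted values cross. In your window, the lower-valued lever will mostly be the old left favourite, so a more habitual rat scores higher without exploring more. Waiting for the crossover leaves that problem intact.

Calculate lower-value choice rates separately for left and right, with their denominators, and also for the plateau before reversal. General randomness should raise the plateau score too. If stressed rats show only extra left presses after reversal, suspect habit or slow relearning, although this pattern proves neither.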